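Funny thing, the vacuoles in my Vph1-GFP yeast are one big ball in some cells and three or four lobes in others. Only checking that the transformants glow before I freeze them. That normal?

Yes, that's normal. Vacuoles constantly fuse and divide, so one culture will contain both single balls and clusters of a few lobes. The mix shifts with conditions:

- Actively growing cells often have several lobes.
- Stationary cells, or cells mounted in water, tend to have one large vacuole.
- High salt breaks vacuoles into smaller pieces.

Vph1-GFP sits in the vacuole membrane, so a bright rim around each ball or lobe is just what you want to see. Go ahead and freeze two or three independent transformants in 15 to 20% glycerol at -80 °C.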